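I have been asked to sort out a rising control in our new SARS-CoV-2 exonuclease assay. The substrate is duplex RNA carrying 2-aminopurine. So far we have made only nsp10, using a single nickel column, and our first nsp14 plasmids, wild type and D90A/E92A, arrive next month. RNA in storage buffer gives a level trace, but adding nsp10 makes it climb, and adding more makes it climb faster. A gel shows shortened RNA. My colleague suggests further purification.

There is no nsp14 in these wells, and we have never made any that could carry over. Since nsp10 is not itself a nuclease, my colleague's reading is the sensible one. An RNase has probably come through the nickel step.

I would hesitate if the rise came from D90A/E92A mixed with nsp10. Labs disagree about whether that combination retains activity, and I would need to test the subunits apart and together before blaming contamination. That explanation cannot apply to a protein we do not yet have.

The level buffer trace argues against dirty reagents, while the gel confirms real cleavage. I will clean up the nsp10 by ion exchange and size exclusion, using RNase-free solutions. Then I will incubate the fractions with substrate, exciting at 310 nm and reading at 380 nm. I will keep those that track the enzyme-free blank at our highest planned nsp10 concentration for our longest planned read, and confirm on a gel that the RNA stays intact. The mutant can have its own check once we make it.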